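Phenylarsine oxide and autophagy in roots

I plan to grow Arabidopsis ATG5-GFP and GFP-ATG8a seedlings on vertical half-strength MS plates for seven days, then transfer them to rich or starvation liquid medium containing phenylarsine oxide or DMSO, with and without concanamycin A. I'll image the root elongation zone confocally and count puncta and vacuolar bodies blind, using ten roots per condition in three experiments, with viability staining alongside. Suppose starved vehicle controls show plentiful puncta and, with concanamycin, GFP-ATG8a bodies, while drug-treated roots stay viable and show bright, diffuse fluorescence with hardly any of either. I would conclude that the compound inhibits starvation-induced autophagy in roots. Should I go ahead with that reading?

The first thing to ask is whether puncta could vanish while autophagy carried on. Phenylarsine oxide binds closely spaced thiols and affects many proteins, so it might conceivably damage the reporters or reduce their abundance. However, GFP fluorescence does not depend on such a thiol pair, and the bright, diffuse signal shows that fluorescent protein remains. A strong background could hide some faint ATG5 foci, but it would hardly conceal GFP-ATG8a bodies accumulating in the vacuole.

Faster turnover could also lower puncta counts, but concanamycin should then reveal plentiful bodies. That test depends on the vacuole becoming less acidic, so that bodies survive and GFP stays visible, and your vehicle controls show that it works in this tissue. Even if the drug somehow interfered with concanamycin, that would not explain the loss of cytoplasmic ATG5 puncta, which mark forming autophagosomes. A block in fusion with the vacuole fits poorly too, since it should leave ATG8a puncta piling up in the cytoplasm. Losing both the early structures and the delivered bodies points to reduced formation.

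Toxicity is the other plausible concern with an arsenical. Your viability staining and retained cytoplasmic GFP argue against dead or leaky cells. Living cells could still have lower ATP, altered phosphoinositides or disturbed trafficking, but these would be routes by which the compound inhibits autophagy. They would matter if you claimed selectivity or a particular target, and you claim neither. Stress from transfer into liquid and exposure to DMSO is shared by the controls, while the rich medium comparison shows how much of the response is due to starvation.

I would go ahead with your reading as stated. Given those results, I am fairly confident that the compound inhibits starvation-induced autophagy in the root cells examined, and the risk of a reporter artefact looks low.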